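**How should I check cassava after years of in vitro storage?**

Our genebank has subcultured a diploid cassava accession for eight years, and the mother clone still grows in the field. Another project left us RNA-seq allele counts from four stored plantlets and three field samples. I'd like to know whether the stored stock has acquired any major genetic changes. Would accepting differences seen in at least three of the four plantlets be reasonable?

**Best answer:** Compare every plantlet with the mother clone individually, and keep regional losses even when only one shows them. Subcultured plantlets can carry different deletions or mixtures of cell lineages. With only four sampled, a deletion present in most of your stock could easily fail your vote.

Start with sites having depth above 10 and more than five reads per allele in every field sample. Plot each plantlet's allele fractions by position and look for runs across adjacent genes, using comparisons among field samples to judge noise. Accept partial losses: in a diploid, a deletion in a proportion f of cells leaves the affected allele near (1−f)/(2−f), or about 1/3 when half carry it.

Next, sequence a couple of sites per region in genomic DNA, since allele-specific expression can mimic loss. Survey dozens of plantlets, sampling roots, stems and leaves alongside the mother clone, and verify copy number with DNA depth.

For point markers, do require all four plantlets to agree. Your stock may prove uniform, but this screen cannot assess unexpressed or homozygous regions.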